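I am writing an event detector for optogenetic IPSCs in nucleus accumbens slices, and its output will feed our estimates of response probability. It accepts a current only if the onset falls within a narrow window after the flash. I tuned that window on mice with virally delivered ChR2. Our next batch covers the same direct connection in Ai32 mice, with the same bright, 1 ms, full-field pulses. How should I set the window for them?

The usual adjustment is to move the window later and also make it much wider, assuming that slower responses scatter more. The widening is probably unnecessary, and it admits spontaneous events that inflate your response probability.

Expect to move the window while keeping about the same width around each cell's mean. Reporter expression can delay firing, presumably through lower ChR2 levels, but a bright pulse makes that delay repeatable. A fixed delay contributes nothing to a standard deviation. Leaving the window where it is would also be risky, because late responses would count as failures.

Mark onsets by hand in single sweeps from several Ai32 pilot cells, without applying any window. Calculate each cell's mean and standard deviation. Shift the window by the difference between the groups' average latencies, then check that it covers the pilot onsets and that their standard deviations resemble the viral ones.

Do make that check, since similar jitter has been documented only narrowly. If onsets scatter or responses drop out, vary the light power before widening anything.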